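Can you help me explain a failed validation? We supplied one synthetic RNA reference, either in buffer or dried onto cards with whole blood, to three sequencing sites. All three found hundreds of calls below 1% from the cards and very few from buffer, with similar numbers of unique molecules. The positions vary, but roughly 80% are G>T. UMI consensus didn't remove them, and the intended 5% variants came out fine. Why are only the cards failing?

The likeliest cause is oxidation of the RNA on the cards. Air exposure and iron from blood can promote formation of 8-oxoguanine, which can pair with A during reverse transcription and read out as G>T. The damage precedes UMI tagging, so every read in a family inherits the error. It is also scattered and rare at each position, which leaves your 5% variants intact. Agreement across sites points to the blood, card preparation, storage or a shared extraction method.

1. Tabulate all twelve substitution types in the existing card and buffer reads, in the RNA's orientation. A strong excess of G>T over C>A supports RNA damage, though it doesn't prove oxidation.
2. Compare reference in buffer and in blood, each liquid and dried, using one extraction method and matched inputs. Include a second blood lot, since damage may vary by batch. Add lysis buffer to the liquid blood before spiking to stop RNases. Testing cards fresh and after your usual storage separates drying from aging.
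3. If storage drives it, dry promptly in the dark, seal with desiccant and an oxygen absorber, and freeze. If damage appears immediately, try another card chemistry or a liquid stabilizer.
4. If the cards must stay, require agreement between independent reverse transcriptions and set a G>T threshold from blood card controls, or validate a higher reporting limit, perhaps 2%. Agreement alone isn't enough, because replicates can share the bias.

Naked synthetic RNA may be more vulnerable than RNA within cells or virions, so include a representative sample when revalidating.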